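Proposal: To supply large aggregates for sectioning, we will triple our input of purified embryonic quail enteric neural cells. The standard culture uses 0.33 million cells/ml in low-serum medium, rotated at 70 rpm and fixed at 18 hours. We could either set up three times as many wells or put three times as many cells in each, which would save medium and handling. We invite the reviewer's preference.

Review: The second option changes how crowded the building blocks are when assembly begins. It is natural to expect more collisions to build bigger objects, or a growth limit to hold size steady. But crowding can also launch more clusters at once, and if these cannot readily join later, each ends with a smaller share of the material.

Here the cells hardly divide, and maturing aggregates acquire a crest-cell coat that sticks poorly. Competition among many early clusters is therefore plausible, though it has not been tested. At nearly 1.0 million cells/ml, the authors should expect to spend their extra cells on a multitude of undersized aggregates, losing the very property they want for sectioning.

I recommend more wells. Self-limiting growth does not ensure constant size in this system: the 18-hour diameter holds between roughly 0.17 and 0.5 million cells/ml, is lower at 0.67 million, and is lower still at 1.0 million. Number should accordingly rise more than threefold in the crowded wells. The proposal should specify about 0.3 million cells/ml, counted after recovery from sorting, with well volume, speed and duration unchanged. If space is short, the authors could pilot 0.5 million alongside their standard, since the boundary rests on one laboratory's evidence.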